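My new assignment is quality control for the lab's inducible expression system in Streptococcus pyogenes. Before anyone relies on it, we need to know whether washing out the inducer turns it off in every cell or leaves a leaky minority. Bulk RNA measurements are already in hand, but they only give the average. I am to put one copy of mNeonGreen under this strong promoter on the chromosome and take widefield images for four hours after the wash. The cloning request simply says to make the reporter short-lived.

I cannot spot a leaky minority unless expressing cells are visible to begin with. That argues against my habitual ASV degradation tag, which makes single-copy mNeonGreen nearly invisible in this species. A dark field could pass for a perfectly tight switch.

I will append the species' own full ssrA tag, changed to end in LDD. Despite its reputation for stability, it should cost little brightness and remove about half the signal in three hours. That expectation comes from just one strain and promoter, so I need to verify it.

First I will check in RPMI-based defined medium that induced cells clearly exceed a promoterless control at the same site. Then, if the strain is susceptible, I will add 100 µg/mL spectinomycin alongside a water control and calculate k = −ln(F(t)/F(0))/t after subtracting background.

Washed cells will keep growing, so dilution will dim them too, and I must allow for that when comparing them with blocked cells. Residual glow alone will not count as leakiness, because LDD fades gradually.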